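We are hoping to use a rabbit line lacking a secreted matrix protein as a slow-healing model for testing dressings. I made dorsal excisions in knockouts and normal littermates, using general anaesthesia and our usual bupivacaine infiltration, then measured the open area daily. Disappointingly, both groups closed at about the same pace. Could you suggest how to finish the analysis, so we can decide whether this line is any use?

Hold off on rejecting the line until you have compared the genotypes without bupivacaine. Injected at a wound, it can slow the first days of closure enough to make normal and impaired animals look alike. That can happen when all receive the same dose and the last day of healing is unaffected. The evidence is from a narrow setting in mice and other results are mixed, so the plan below tests whether it applies to your rabbits.

1. Set up four concurrent groups by randomly assigning knockouts and littermates to bupivacaine or saline. This matters most, because no reanalysis can supply the missing saline comparison. Have your veterinarian choose replacement pain control for all groups, allowing for its own possible effects on repair.
2. Express every measurement as a fraction, f(t), of that wound's initial area. Total [f(t) + f(t+1)]/2 over consecutive days. Treat days 0–5 as a separate outcome, and average wounds within each rabbit.
3. Work out knockout minus normal for each injection, then take the saline difference minus the bupivacaine difference. Give its confidence interval, with rabbits as the units, and use pilot variability to plan enough animals for it.
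4. Compare the two groups of normal rabbits. If those given bupivacaine lag and the genotypes also draw together, the drug is hiding a phenotype.
5. Make sure normal skin wounds in your stock express the protein. Examine a second genetic background before extending the finding to rabbits generally.
6. If knockouts prove slower, apply purified protein to one wound and vehicle to a matched wound to see whether closure recovers.

Describe your present data as showing no detectable difference under local bupivacaine, adding that the drug could obscure one and that the protein's role is undetermined.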